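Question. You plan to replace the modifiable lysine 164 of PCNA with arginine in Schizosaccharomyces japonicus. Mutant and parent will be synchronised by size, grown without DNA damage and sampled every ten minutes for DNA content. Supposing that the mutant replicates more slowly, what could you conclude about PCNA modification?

Model answer. One alteration is assumed to remove just one function. Functions share components, so collateral losses can inflate the target's importance. In dendritic cells, depleting Sec22b to block one delivery route can also remove endosomes needed for antigen presentation, possibly through misrouting.

Here, damage to PCNA could pass for a need for modification. In S. pombe, K164R is probably partly defective: deleting the ubiquitin ligase Rad18 reproduces neither its slow bulk replication nor its reduced DNA-bound Polε. Findings there are mixed, and for S. japonicus this is only a suspicion.

I would conclude only that the allele impairs replication. I would then test rad18Δ, rad18Δ K164R and a SUMO ligase deletion, crediting ubiquitylation only if rad18Δ shares the defect and the double is no worse. I would also examine rad18Δ for subtler faults: delayed late regions, less loaded PCNA and more single-stranded gaps.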